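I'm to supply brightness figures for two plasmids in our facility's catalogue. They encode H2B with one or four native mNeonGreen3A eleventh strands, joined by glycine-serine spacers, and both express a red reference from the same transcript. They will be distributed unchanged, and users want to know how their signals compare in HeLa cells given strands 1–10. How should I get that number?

Four greasy segments on one chain make me pause. Neighbours like these can huddle together and become unavailable, which is probably why this native array gives little more light than a single strand. If I wanted the brightest possible label, I would trim each repeat's last three residues and screen aspartate-ended variants as arrays.

But clustering misleads only if I take the signal to represent what fully available strands could do. My question is what these exact plasmids deliver. Any light lost in my cells is part of that answer, since users will receive the same constructs.

So an ordinary ratio measurement will do. I'll transfect with a fourfold excess of marked large-fragment plasmid at constant total DNA, take the median green-to-red ratio in marker-positive cells, and report the four-copy value divided by the single-copy value.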